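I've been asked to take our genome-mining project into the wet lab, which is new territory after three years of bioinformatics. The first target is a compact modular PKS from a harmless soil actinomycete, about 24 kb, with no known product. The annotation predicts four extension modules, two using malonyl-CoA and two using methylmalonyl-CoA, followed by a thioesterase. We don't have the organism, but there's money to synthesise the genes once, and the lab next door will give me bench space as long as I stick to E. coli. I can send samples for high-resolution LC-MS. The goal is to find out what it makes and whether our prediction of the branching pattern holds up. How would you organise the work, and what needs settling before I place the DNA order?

I'd express it in E. coli BAP1, which supplies Sfp, adding propionyl-CoA carboxylase for methylmalonyl-CoA. Before ordering, settle these:

- Verify the assembly, start codons and cluster boundaries, because repetitive PKS genes misassemble easily.
- Identify the starter unit and any supply or tailoring genes it needs.
- Design codon-optimised genes across two compatible T7 plasmids, preserving docking domains and using replaceable fragments so repairs need only PCR.
- Include Rhizobium trifolii matC and matB to import and activate malonate. Malonyl-CoA is scarce, so feeding only propionate can make malonyl modules add misleading methyl branches.

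Confirm soluble proteins first, then produce at 18 to 22°C with 0.1 mM IPTG, 5 to 20 mM sodium propionate and 20 mM sodium malonate for three to five days. Compare extracts against an inactive ACP mutant by LC-MS.

Labelled propionate helps count branches, but placing them needs NMR, so arrange access now. Before judging your prediction, compare cultures with and without malonate for products 14 Da apart. Keep a Streptomyces collaborator as your fallback.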